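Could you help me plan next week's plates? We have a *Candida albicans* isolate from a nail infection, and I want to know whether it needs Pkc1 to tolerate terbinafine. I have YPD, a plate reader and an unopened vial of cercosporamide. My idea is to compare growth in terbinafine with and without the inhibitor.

Your vial risks a false negative. In one clinical isolate grown in YPD, staurosporine enhances fluconazole, fenpropimorph and terbinafine, whereas cercosporamide enhances only the first two. Yet deleting *PKC1* leaves laboratory strains hypersensitive to terbinafine.

For your nail isolate, use 37.5 ng/mL staurosporine with 2 µg/mL terbinafine in YPD. Include vehicle, terbinafine alone and, to reveal toxicity, staurosporine alone. Measure OD600 after 48 hours at 30°C. Since staurosporine also blocks other kinases, treat sensitization as supporting evidence, then settle the attribution by deleting and restoring *PKC1*.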